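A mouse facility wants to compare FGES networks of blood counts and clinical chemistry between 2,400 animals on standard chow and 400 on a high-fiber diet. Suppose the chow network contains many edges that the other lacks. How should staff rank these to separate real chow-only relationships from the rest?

Possible cause: Some are weak shared edges that 400 mice fail to reveal.

What to avoid: Thinning the chow group to 400 looks fair, yet yields no better AUROC for the larger group's edges.

Action: Refit many times, resampling each group with replacement at its original count. Order edges by chow frequency minus high-fiber frequency. False leads can remain.

Check: This is established for synthetic differences, while real diet groups are less certain. Test both options on simulated colonies of these sizes, and keep the chow group at 2,400 unless thinning comes out ahead.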